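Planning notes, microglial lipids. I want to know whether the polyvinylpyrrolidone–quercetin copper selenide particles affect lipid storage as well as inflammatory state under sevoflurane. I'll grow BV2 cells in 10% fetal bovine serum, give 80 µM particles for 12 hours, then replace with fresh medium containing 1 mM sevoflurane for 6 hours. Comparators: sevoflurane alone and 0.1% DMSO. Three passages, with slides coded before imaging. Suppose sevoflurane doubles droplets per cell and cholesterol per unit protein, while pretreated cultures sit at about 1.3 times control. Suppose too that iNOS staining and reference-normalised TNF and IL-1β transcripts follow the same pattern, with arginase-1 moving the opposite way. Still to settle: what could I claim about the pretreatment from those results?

Copper selenide can release copper and selenium, so it is fair to ask whether 80 µM simply injures the cells. Losing cells would not by itself lower droplets per cell, cholesterol per protein or reference-normalised transcripts, though. Toxicity would have to remove the activated cells selectively or broadly suppress the survivors, and arginase-1 rising argues against a general shutdown. A viability count would be useful support, but killing is an unlikely explanation for the whole pattern.

The particles could also affect detection, since quercetin and the redox-active core can interfere with peroxide-based cholesterol assays or quench fluorescence. Your medium change removes most free material, however, and what remains would have to distort droplet counts, cholesterol and normalised transcripts by similar amounts while moving arginase-1 the other way. That is implausible.

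Among the background ingredients, fresh serum supplies lipid and sevoflurane evaporates, but with matched handling both sevoflurane arms share those effects. Residual particles and polyvinylpyrrolidone are far too scarce to soak up millimolar anaesthetic, and 0.1% DMSO is unlikely to create a twofold difference.

You could claim that pretreatment attenuates sevoflurane-induced droplet and cholesterol accumulation in BV2 cells, by about 70% of the increase, and blunts the accompanying pro-inflammatory marker shift. That claim concerns prevention by the whole formulation. It does not establish which component acts, whether the lipid change causes the inflammatory change, or whether the particles would also lower baseline storage without sevoflurane.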